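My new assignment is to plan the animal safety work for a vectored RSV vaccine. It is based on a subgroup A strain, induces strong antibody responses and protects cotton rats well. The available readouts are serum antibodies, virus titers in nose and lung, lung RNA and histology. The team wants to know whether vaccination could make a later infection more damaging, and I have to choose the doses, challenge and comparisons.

The animals that answer this best have vaccine-induced antibodies and live lung virus at once. A matched challenge will give me almost none, because with a potent vector, seroconversion nearly always means protection. Ten times more virus would leave that unchanged and probably inflame the control lungs as well.

What matters most is pairing the other subgroup with barely sufficient vaccination. Neither change is enough alone.

1. I will challenge at week seven with the standard 10⁵ pfu of B Wash 18537 and collect lungs on day five.
2. For an Ad26 prefusion F vector, I would concentrate on 2×10⁵ to 6×10⁵ particles, mainly the lower end, where perhaps half the animals may be informative. By 10⁶, cross-protection leaves hardly any.
3. Those figures come from a single vaccine and B strain in adult animals, so I must titrate ours in two- to threefold steps until about three in four seroconvert. I will divide my target number by the pilot's informative fraction and add a reserve.
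4. I will analyze infected nonresponders, infected responders and protected responders apart, since averaging could conceal a small excess of pathology. Either binding or neutralizing antibody before challenge makes a responder.
5. Each category gets compared with mock vaccination, prior infection and formalin-inactivated vaccine, once I have shown that the last causes significantly more alveolitis than the other two.

Should a matched arm be required, I will measure lung NS1 by RT-qPCR, normalized to beta-actin, with positivity set above the mock-challenged geometric mean plus ten standard deviations. I will check that it tracks nasal titers and list it separately, because RNA need not mean infectious virus.

I also want some fully protective doses, as protein vaccines can cause enhanced pathology in culture-negative lungs. My report must say that rodents cannot establish safety for infants.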